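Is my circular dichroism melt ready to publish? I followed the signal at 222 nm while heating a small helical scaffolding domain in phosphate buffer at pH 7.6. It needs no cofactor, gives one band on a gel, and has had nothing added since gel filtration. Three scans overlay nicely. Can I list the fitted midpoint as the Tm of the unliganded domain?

For now, you can only call it the Tm "as purified". Ordinary surface histidines and carboxylates can pick up zinc or other metals from reagents and carry them through chromatography. Metal that binds the folded state raises the midpoint, whichever instrument follows the unfolding, and the scans can still overlay perfectly. How often this matters is not well established, so test your own preparation.

Keep half the stock untreated. Wash some Chelex and equilibrate it in your buffer until the pH holds, since fresh resin is alkaline. Treat the other half and the buffer separately with about 50 mg per mL for an hour, mixing gently. Do the same for any ligand you add later. Remove the resin, store the solutions in metal-free plastic, and recheck pH and concentration.

Using a metal-free cuvette, melt both halves in triplicate at matched concentration and ramp rate. If Tm(untreated) − Tm(treated) clearly exceeds scatter, check that 1 mM EDTA gives a similar Tm and that retreatment lowers it no further. Adding back one equivalent of the suspected metal should raise it again, which argues against damage. Publish the treated value and state the treatment.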